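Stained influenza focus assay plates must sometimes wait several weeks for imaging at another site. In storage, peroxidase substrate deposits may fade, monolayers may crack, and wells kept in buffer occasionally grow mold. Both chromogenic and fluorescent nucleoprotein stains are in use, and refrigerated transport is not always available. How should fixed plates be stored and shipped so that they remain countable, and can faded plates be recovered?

Ship chromogenic plates dry and dark, and fluorescent plates wet, preserved and dark. Photograph everything first, even with a phone, as insurance.

1. Fix thoroughly, typically in 4% formaldehyde for 20 to 30 minutes, following your validated inactivation procedure before shipping.
2. Rinse chromogenic plates briefly with water, drain and air-dry without heat, then bag with desiccant and wrap in foil. DAB is the most durable deposit, while TrueBlue and other TMB products fade more readily. If monolayers crack, use DAB and store wet as below.
3. Keep fluorescent plates in PBS with 0.02 to 0.05% sodium azide against mold, under a tight adhesive seal and foil. Refrigerate when possible. Alexa Fluor type dyes generally tolerate several days at ambient temperature, and a hard-setting antifade mountant suits longer warm journeys.
4. Ship padded and insulated, with wet plates double-bagged with absorbent, and avoid freezing. Send a spare, already counted plate first to test the route.

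Faded plates are often recoverable because the nucleoprotein usually survives. Rehydrate in PBS, wash out any azide, which inhibits HRP, then block and repeat the primary, secondary and substrate on a control well first. Fluorescent plates can also be restained. Exclude moldy or detached wells.

If delays are routine, ship fixed, unstained plates in PBS with azide and stain at the imaging site.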